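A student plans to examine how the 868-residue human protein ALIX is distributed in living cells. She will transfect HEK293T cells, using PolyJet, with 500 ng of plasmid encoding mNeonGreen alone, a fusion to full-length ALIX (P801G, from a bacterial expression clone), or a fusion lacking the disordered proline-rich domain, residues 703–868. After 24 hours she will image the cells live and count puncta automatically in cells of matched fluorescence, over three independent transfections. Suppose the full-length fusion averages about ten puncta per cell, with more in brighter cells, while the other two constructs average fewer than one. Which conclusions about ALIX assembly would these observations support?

The inherited P801G substitution deserves a look because it lies within the domain being tested. However, it changes one of 166 residues in a disordered region and leaves the tyrosines and charge intact, so it is unlikely to create a more than tenfold difference in puncta. It does fall in the CEP55-binding GPPY motif, so she should restore the proline before studying midbody recruitment.

The tag and transfection reagent could also contribute, since fluorescent proteins can cluster or accumulate in lysosomes, and PolyJet can perturb endosomes, to which ALIX is recruited. But mNeonGreen is essentially monomeric, and both controls carry it and receive the same reagent while remaining diffuse at matched fluorescence. Some puncta may represent recruitment to membranes, but a general tag or reagent artefact would not explain the pattern. Live imaging also avoids clustering caused by fixation.

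Expression level matters mainly to the scope of the claim. Transient transfection probably exceeds endogenous ALIX levels, and puncta can be easier to detect in brighter cells, but matching fluorescence keeps the comparison between constructs fair.

You can reasonably conclude that the expressed ALIX fusion forms punctate assemblies in living cells, that efficient assembly requires the proline-rich domain, and that puncta increase with expression. This is consistent with concentration-dependent condensation, and wild-type ALIX will probably behave similarly. The counts alone do not establish that the puncta are liquid, that the domain is sufficient, or that endogenous ALIX forms as many.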